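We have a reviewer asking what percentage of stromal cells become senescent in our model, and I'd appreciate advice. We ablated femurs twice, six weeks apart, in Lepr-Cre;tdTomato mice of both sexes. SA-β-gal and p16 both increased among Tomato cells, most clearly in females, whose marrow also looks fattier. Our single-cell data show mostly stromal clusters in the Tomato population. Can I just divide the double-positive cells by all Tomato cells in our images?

That would give you a percentage for the whole lineage, including adipocytes that formed after injury and inherited Tomato. I suspect they hold most of your signal, which would fit the fattier females. Your clusters don't argue against this, because dissociation loses most mature fat cells. Sorted-cell qPCR would have the same gap.

Cut new sections and add perilipin and LepR antibodies to each marker. Take z-stacks, since a fat cell's flattened nucleus can pass for a stromal neighbor's. Call each Tomato cell an adipocyte, a perilipin-negative LepR-positive stromal cell, or other, and obtain totals and positives per marrow area for every mouse.

The reviewer's number is positive stromal cells divided by all stromal cells, compared with controls within each sex. Show the equivalent adipocyte rate, each type's abundance, and each type's share of the positives beside it. If the stromal rate hasn't risen, withdraw the stromal claim.

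Evidence for my prediction is limited, so follow your counts. Even if adipocytes dominate, say "senescence-associated markers," since staining alone doesn't demonstrate functional senescence.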